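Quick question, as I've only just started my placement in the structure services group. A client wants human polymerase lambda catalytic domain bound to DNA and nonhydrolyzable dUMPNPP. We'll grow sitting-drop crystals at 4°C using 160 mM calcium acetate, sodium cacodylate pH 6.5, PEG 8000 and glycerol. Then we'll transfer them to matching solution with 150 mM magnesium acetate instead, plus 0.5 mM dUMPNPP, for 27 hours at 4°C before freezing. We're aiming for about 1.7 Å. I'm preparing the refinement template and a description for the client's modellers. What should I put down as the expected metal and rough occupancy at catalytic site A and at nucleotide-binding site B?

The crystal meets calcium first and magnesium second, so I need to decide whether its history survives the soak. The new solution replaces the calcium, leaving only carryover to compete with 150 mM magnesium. In counting only carryover, I am assuming that bound metal follows the bath at both sites. With so much magnesium and 27 hours for diffusion, that seems natural, and nothing in the recipe warns of an exception.

There is one, however, found experimentally and not reachable by argument. In polymerase lambda grown in concentrated calcium, site B tends to become entirely magnesium, while site A can remain around three-quarters calcium after a day's cold soak. Why is not established, and the proportion rests on little evidence, so it is only a starting value.

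How would I see it in our data? Calcium ions have eighteen electrons to magnesium's ten, so magnesium alone at A would leave positive difference density or take an oddly low B-factor. Sodium from the buffer could lengthen the bonds, but could not supply that extra scattering.

I'll enter site A as about 70% Ca²⁺ and 30% Mg²⁺, and site B as fully Mg²⁺, warning the modellers that the catalytic site will probably be incompletely exchanged. I'll refine A from two different starting ratios before quoting a final figure.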